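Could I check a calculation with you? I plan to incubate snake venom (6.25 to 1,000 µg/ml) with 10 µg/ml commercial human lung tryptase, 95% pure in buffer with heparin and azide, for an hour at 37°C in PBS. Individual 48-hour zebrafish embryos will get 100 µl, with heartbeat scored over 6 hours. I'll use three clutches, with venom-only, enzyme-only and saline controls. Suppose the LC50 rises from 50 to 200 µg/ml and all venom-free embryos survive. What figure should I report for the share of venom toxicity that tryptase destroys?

Let's start with the arithmetic. If 200 µg/ml of treated venom kills as well as 50 µg/ml of untreated venom, we have 50/200 of the potency left, a loss of 75%.

Now we can ask whether the enzyme could keep up. Tryptase at 10 µg/ml supplies roughly 0.3 µM active sites. Taking venom proteins as roughly 10 to 50 kDa, 200 µg/ml is 4 to 20 µM. We need only some tens of cuts per site in an hour, which is modest, and heparin keeps the enzyme stable. It might saturate at higher venom doses, and digestion can continue in the wells, so our percentage belongs to these conditions. Toxins also differ in susceptibility, so we cannot turn lost potency into a mass of protein digested.

Could the additives do the job instead? We have to account for the equivalent of 150 µg/ml of venom. Protein impurities total about 0.5 µg/ml, roughly 300 times less, so binding by them is implausible, and a contaminating protease would have to outperform a twentyfold excess of tryptase. Azide has no likely neutralizing action. Heparin deserves more thought because it binds some basic toxins. If it is present at a mass similar to or below the enzyme's, however, it would explain the whole shift only if lethality rested on a small, strongly heparin-binding fraction. That is the less likely reading, but we should check the supplier's concentration and run venom with matched heparin buffer if it is substantial.

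We should report a fourfold rise in LC50, corresponding to an apparent 75% loss of lethal potency after treatment with 10 µg/ml tryptase for an hour, in this six-hour embryo assay. We should take its confidence interval from the fitted LC50 ratio and check that the curves are roughly parallel before applying that figure across doses.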